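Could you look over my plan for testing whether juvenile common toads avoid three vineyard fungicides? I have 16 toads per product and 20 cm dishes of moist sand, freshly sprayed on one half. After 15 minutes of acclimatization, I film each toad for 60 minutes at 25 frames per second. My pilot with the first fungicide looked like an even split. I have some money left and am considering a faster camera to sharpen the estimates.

Extend every recording to about 24 hours, and spend the money on infrared lighting and a camera that can see it. A toad may sit wherever you put it for the whole first hour, and its choice of resting place can take much longer to emerge. Your pilot is therefore inconclusive. Even a fungicide that is clearly avoided over a day can start with an even split, and the pilot's confidence interval puts no limit on that later response.

1. Rerun the first fungicide along with the other two, keeping both halves equally moist. Toads differ widely, so go above 16 per product if you can, but never shorten the runs to fit more in.

2. Save work by scoring fewer frames. One position every 15 to 60 minutes should shift the mean by only about a percentage point, although a marginal effect may lose significance. Keep the video for finer analysis.

3. Discard positions in a 2.5 cm strip along the boundary. For each toad, calculate occupancy as 100 × treated time / (treated time + clean time).

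4. Test each fungicide's values against 50% with a Wilcoxon signed-rank test, and apply a false discovery rate correction across the three. Follow up any trends.

5. Plot occupancy hour by hour and cumulatively, and confirm that the toads entered both halves. Lengthen the runs if the estimate has not levelled off. This check matters because the advice rests on one species on fresh sand, the shortest adequate duration is unknown, and time of day may contribute.

6. From the continuous tracks, divide the distance moved on each half by the time spent there. Faster movement on fungicide would fit a reluctance to rest on it, without being separate proof.

Any avoidance you find may be weaker on vineyard soil, and it will not show that wild toads are protected.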